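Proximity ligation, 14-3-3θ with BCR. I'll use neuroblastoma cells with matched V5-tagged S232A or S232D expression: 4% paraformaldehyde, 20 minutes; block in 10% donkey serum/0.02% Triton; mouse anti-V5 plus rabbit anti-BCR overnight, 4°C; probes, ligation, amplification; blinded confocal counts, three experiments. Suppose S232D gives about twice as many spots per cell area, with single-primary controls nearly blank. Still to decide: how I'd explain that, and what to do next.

Let's sketch what makes a spot: an anti-V5 antibody and an anti-BCR antibody bound within roughly 40 nm of each other. Both variants carry the same tag, expression is matched, and we count per cell area, so neither bait abundance nor cell size readily explains a doubling.

Could the rabbit antibody be recognising something besides BCR? Blank single-primary controls don't exclude that, and 14-3-3 has many partners. But a constant off-target background would shrink the fold difference. To create it, the other protein would have to supply a large share of the spots and also prefer S232D. Nothing here points to that, so it is a less likely explanation, and a BCR knockdown in the follow-up would check it.

We should also ask whether S232D changes how much BCR is available. Roughly twice as much BCR, or a marked shift of either protein into the same compartment, could double the spots without tighter binding. Changes that large should be evident on a blot or by ordinary immunofluorescence. They would alter the mechanism, while the increased proximity would still be real.

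Our working reading is that S232D associates with BCR, or a BCR-containing complex, more than S232A does. Residue 232 lies in the flexible C-terminal tail, which can influence access to the ligand-binding groove, so a negative charge there could plausibly change partner preference. Twice the spots needn't mean twice the affinity, and aspartate only approximates phosphate.

Next we would check BCR abundance and distribution, confirm that knockdown removes the spots, and compare the variants independently by co-immunoprecipitation or live-cell BRET. Including wild-type 14-3-3θ would show whether D gains association or A loses it, and a groove mutation such as K49E would test for conventional binding. If the difference holds, we can ask whether it changes BCR function, starting with Rac1 activity.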